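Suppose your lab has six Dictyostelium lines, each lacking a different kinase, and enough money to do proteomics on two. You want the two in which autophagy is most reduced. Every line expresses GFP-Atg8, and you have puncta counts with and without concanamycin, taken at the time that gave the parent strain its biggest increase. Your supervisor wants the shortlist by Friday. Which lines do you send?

You cannot say yet, because the ranking depends on that treatment time. Given long enough, the drug can add puncta that owe nothing to autophagy. A badly defective line could then appear competent and drop off your list.

So first put the reporter into an atg1 knockout, which makes no autophagosomes. Run it beside the parent in your assay medium for 30, 60, 90 and 120 minutes, and subtract the vehicle mean from the drug mean each time.

The parent tells you how soon you may count: its difference must be reliably positive, with lysosomes demonstrably impaired. The knockout tells you when you must stop, which is before its difference moves from zero. Stop earlier if cells suffer or counts plateau. And if the block is still incomplete? Accept the smaller signal.

At your chosen time, check that the knockout's confidence interval rules out a response large enough to reorder your candidates. Then recount all six and rank them by log2(drug mean/vehicle mean). Inspect the differences and means too, since a high baseline lowers that ratio.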